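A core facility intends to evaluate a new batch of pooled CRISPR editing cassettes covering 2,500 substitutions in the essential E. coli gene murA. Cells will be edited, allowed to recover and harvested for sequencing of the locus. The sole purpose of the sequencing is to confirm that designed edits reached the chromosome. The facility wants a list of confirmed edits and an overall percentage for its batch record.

**Choice of sample.** The analysis will use the post-recovery harvest. In essential-gene pools, some edits seen at this stage are lost during later growth, which is why tolerance is by default called after about 15 additional generations. This record asks only whether each edit was made. Later loss cannot change that, and passaging would remove evidence of successful editing.

**Read handling.** The locus will be amplified with primers specific to the chromosome, so that cassette DNA is not mistaken for an installed edit. A read will count when it contains both the intended substitution and the silent changes designed to accompany it.

**Summary measures.** The confirmed percentage will be 100 times the number of detected designs divided by 2,500. Designed synonymous edits will be tallied separately to estimate coverage. Designs without reads will be listed as unconfirmed, since an edit could have been made and lost before harvest.

**Reporting.** The facility will enter the result as edits confirmed on the chromosome at recovery and complete the batch record without further passaging.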